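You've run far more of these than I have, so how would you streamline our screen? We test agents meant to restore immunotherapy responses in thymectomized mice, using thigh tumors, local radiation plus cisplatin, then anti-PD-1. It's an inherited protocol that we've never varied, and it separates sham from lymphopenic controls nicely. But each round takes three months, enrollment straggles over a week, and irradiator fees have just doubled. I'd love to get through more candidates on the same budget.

I'd keep the radiation and cisplatin until you know that anti-PD-1 alone separates your controls. Just-palpable MC38 tumors can respond even in severely lymphopenic mice, leaving nothing to rescue. Chemoradiation may be what creates your gap, probably by releasing antigen and making T-cell expansion limiting. Larger MC38 tumors respond to anti-PD-1 alone in many labs but not all, so check whether you need it.

Run one bridging experiment, with sham and thymectomized mice each given anti-PD-1 or isotype, about ten per group. Keep your method of inducing lymphopenia unchanged. Implant 500,000 cells subcutaneously in the flank (MC38 if your mice are B6), randomize at two starting sizes, say 50 to 100 and 100 to 200 mm³, and give 200 µg intraperitoneally every three days for three or four doses. Include a previous hit if you have one. Switch only if shams respond and lymphopenic mice do clearly worse, with enough of a gap to detect partial rescue, and keep the inherited protocol for confirming hits.

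If neither size separates them, or your agents are meant to act on radiation-induced priming or recovery from chemoradiation, keep the current treatment and irradiate each cohort in one booking. Ask whether fees are per session or per mouse, since batching alone could offset the increase.

To stop enrollment straggling, use one bank of cells at a consistent passage, implant about 20% extra mice, and enroll everyone on one day within a preset size range. Read out tumor growth through days 21 to 28, or later if your controls need longer to separate, saving survival and rechallenge for hits. The tumor phase then takes about a month, and you can prepare the next thymectomized cohort while it runs.

Testing four or five candidates against shared controls also saves money. Make the lymphopenic anti-PD-1 plus vehicle group about twice the size of each candidate arm, since every comparison depends on it, and retain a treated sham group to show that each round worked. Candidate-only arms can wait until confirmation.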